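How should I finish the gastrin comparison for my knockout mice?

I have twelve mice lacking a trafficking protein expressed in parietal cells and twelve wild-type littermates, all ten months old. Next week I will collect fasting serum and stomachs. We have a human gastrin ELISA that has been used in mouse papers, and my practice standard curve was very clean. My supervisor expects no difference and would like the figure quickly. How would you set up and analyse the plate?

A quick figure could say "gastrin is normal" when your knockouts really have twice as much. A human ELISA, even one published for mice, can read animals with established hypergastrinaemia as ordinary. Your most important job this week is therefore to obtain serum from mice already known to have high gastrin.

1. Ask for four sera from a mutant line that cannot secrete acid and four from its matched controls. Failing that, use sustained, strong proton pump inhibition and verify the loss of acid.

2. Fast every mouse for the same time and keep comparisons age matched, since a phenotype can appear late. Chill blood at once, centrifuge it cold and bank spare serum aliquots at −80 °C.

3. Allow 48 wells for your mice in duplicate, 16 for the eight control sera, 16 for standards and blanks, and 16 for spikes and serial dilutions. This layout is a practical suggestion. Carry a high serum down to normal concentrations to check that a doubling would show there.

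4. Before looking at your genotypes, calculate exp(mean ln positive − mean ln normal), using one value per mouse. Obtain a Welch 95% interval for the log difference and exponentiate its ends.

5. Continue only if the controls separate clearly, by about the amount expected for that model. If they overlap or the rise is heavily flattened, declare the plate uninformative and use a mouse-validated radioimmunoassay on the spare aliquots. Good spikes cannot rescue it, because they contain human gastrin. Nor can linear dilution, which a cross-reactant can also produce.

6. If the controls pass, apply the same calculation to knockouts and littermates.

7. Compare the answer with parietal cells per gland at matched sites, or with maximally stimulated acid secretion, for which luminal pH is a poor substitute. Reduced capacity with normal gastrin deserves a second assay.

Only one kit is implicated, on brief evidence, and it is unknown whether spikes or dilutions would expose its fault. Still, if a validated radioimmunoassay is available, I would start with that.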